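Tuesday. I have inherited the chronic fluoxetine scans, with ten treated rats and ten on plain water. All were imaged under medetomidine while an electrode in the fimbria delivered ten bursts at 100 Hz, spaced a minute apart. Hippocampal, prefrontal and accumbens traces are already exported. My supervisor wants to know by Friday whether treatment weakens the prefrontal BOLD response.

My instinct is to average each group, but this stimulation leaves roughly half of rats with a long first hippocampal response, probably afterdischarges. Those rats can have weaker prefrontal activation even late on. A few extra in one group could imitate a fluoxetine effect, and deleting burst one wouldn't help.

So I start in the hippocampus, with group codes hidden. I'll scale traces to their opening baseline, leave slow components in, and look for two clusters of first-response recovery times. If they appear, each session's label carries over to its prefrontal data.

Next I'll take 100 × (signal / baseline − 1), referenced to the 12 seconds before each burst, and average bursts five through ten per rat. Burst one gets its own plot. I'll fit amplitude ~ treatment × state, repeat for time to peak, and rerun without doubtful sessions.

Fluoxetine might change which state a rat enters, which would be a finding and could bias that model. Friday's slides therefore need state counts and the all-rat comparison too. Without electrical recordings, I can only call the afterdischarges probable.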